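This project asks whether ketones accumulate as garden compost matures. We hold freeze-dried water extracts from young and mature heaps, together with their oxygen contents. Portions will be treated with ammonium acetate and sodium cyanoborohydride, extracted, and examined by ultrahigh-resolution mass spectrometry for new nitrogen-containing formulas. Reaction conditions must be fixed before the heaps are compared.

We will optimize the dose for each compost, because a large excess can suppress labeling and make an extract look poor in ketones. This effect is unexplained, and its size in compost needs checking. Millimoles of oxygen will be calculated as sample milligrams times oxygen mass fraction, divided by 16. Against that amount, we will run 2/0.4, 10/2 and 50/10 ammonium/hydride equivalents for 48 hours beside replicate reagent-free controls. We will adopt the dose where nitrogen-containing signal and extracted nitrogen both peak. Any further conversion will come from longer stirring, at some cost in carbon recovery.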